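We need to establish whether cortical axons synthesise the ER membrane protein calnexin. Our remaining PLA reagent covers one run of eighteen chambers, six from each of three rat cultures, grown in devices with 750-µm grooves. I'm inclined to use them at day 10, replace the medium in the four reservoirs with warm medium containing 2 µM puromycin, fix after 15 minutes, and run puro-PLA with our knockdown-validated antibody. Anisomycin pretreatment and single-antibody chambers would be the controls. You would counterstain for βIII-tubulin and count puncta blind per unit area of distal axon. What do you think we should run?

Puro-PLA would tell me that puromycin and calnexin epitopes lie within a few tens of nanometres, which does not require them to be on the same molecule. That is awkward here, because calnexin sits beside the translocon and binds newly made glycoproteins. Old calnexin delivered from the soma could give puncta by holding some other puromycylated chain. Anisomycin would abolish that signal and the single-antibody chambers would be clean, so a false positive could pass every control. Knockdown validation shows only that the antibody recognises calnexin. I can't predict the size of this contribution, but it could dominate.

Separating the two requires removing the message while leaving the protein. Calnexin is fairly long-lived, so a short siRNA treatment should reduce true synthesis signal well before it affects signal from neighbouring chains.

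Puromycin in all four reservoirs would also label the somata. Diffusion along 750 µm of axon should be negligible in 15 minutes, but fast transport at 1 µm per second could cover it. That is probably the smaller risk, though it is cheap to remove. Dendrites are unlikely to cross such long grooves by day 10, and blind counting per axon area handles differences in outgrowth.

I'd hold the PLA reagent until spare devices show, by qPCR and ordinary immunostaining, that about 24 hours of siRNA depletes axonal calnexin mRNA while sparing the protein. Each culture would then supply two non-targeting chambers, two calnexin siRNA chambers, one anisomycin chamber and one single-antibody chamber, with both antibody omissions represented across the run. I'd give the 15-minute pulse to the axonal side only, keeping the somatic volume higher. A consistent fall in puncta across the three cultures would support local synthesis, whereas unchanged counts would point to resident calnexin meeting other new proteins.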